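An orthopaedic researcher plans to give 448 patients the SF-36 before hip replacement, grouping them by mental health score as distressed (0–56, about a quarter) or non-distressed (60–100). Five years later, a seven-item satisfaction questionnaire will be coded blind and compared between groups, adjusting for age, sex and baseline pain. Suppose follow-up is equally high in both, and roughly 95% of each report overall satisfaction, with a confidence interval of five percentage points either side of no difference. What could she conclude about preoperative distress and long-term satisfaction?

Let's imagine that distress really does reduce satisfaction, and work out how we could have missed it. Blind coding and adjustment wouldn't reveal a badly placed cut-off. The score moves in steps of four, so nobody falls between 56 and 60, but borderline patients could dilute the contrast. We have about 112 distressed patients, though, and only about six are dissatisfied. Moving the line a step would shift only a few dissatisfied people, so it is unlikely to uncover a large difference. A small, severely distressed subgroup could still fare worse.

We might also have lost something by asking about overall satisfaction, which is near its ceiling. That could hide differences in degree, which the individual items may show, but it doesn't undermine the proportion satisfied. Selective loss of unhappy, distressed patients has little room to operate with equally high follow-up.

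So we can conclude that distressed patients are about as likely as others to be satisfied five years after hip replacement, at roughly 95%, with an adjusted difference beyond five percentage points unlikely. This doesn't establish equal pain or function, but it gives no reason to withhold surgery from similar patients for fear of dissatisfaction.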